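To record from touch-sensing Merkel cells, physiologists label them with the driver Atoh1-CreERT2. That works in mouse skin, but in the mouth most of the label can lie in other pressure-sensitive cells, whose responses are then misassigned.

To purify brain astrocytes, people sort with the marker ACSA-2. In adult mice, dimly stained events bring neuronal and vascular RNA along, possibly through adhering astrocyte membrane. In both cases, being stained is mistaken for having an identity.

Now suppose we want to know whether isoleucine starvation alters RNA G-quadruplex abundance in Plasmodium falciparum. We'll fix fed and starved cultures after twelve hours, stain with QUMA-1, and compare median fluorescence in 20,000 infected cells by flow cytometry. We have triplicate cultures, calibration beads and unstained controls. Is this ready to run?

Nothing here tests whether a label validated elsewhere marks only its target, and any additional targets will swell the total. For us the addition is DNA. Starved parasites develop slowly, so their lower DNA content could masquerade as fewer RNA quadruplexes. A tighter gate helps with astrocytes, but can't split two signals inside one parasite.

The plan needs more controls. QUMA-1 is RNA-selective in human cells, yet in fixed P. falciparum much of its fluorescence is nuclear and DNase-sensitive. First examine permeabilised, stage-matched parasites from both conditions on slides, after an hour at 37°C with buffer, DNase, or RNases A and T1. Verify DNA loss with DAPI, and compare only the RNase-sensitive, DNase-resistant portion.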